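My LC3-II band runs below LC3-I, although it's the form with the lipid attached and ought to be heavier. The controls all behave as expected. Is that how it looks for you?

Yes, that's exactly how it should look. LC3-I runs at about 16 to 18 kDa and LC3-II at about 14 to 16 kDa. The attached phosphatidylethanolamine does make LC3-II heavier, but only by about 0.7 kDa, and it also makes the protein much more hydrophobic. The usual explanation is that this changes how it binds SDS, so it migrates faster despite the extra mass. With your controls behaving, there's nothing to fix.

A few things are useful when you come to quantify it:

1. Normalize LC3-II to total protein or a loading control. The LC3-II to LC3-I ratio is less reliable because many antibodies recognize the two forms unequally.
2. Compare each condition with and without a lysosomal inhibitor, typically 100 nM bafilomycin for two to four hours. More LC3-II on its own can mean either increased formation or reduced clearance.
3. If you want better separation, use a 15% or 4 to 20% gel and stop before the dye front runs off. A 0.2 µm PVDF membrane retains these small proteins well.
4. Run lysates fresh or freeze single-use aliquots, since LC3-I in particular suffers with repeated thawing.

In your figures, just label the upper band LC3-I and the lower one LC3-II. Reviewers will expect that order.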